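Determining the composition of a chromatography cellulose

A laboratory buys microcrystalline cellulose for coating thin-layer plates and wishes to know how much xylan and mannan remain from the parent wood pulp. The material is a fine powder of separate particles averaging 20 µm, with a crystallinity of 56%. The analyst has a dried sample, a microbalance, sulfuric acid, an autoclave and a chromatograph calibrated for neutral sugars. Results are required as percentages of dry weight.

The first decision is how long to swell the sample in concentrated acid. Some coarse, agglomerated celluloses remain partly undissolved after the customary hour, so that glucan is underestimated and hemicellulose appears too prominent. Those grades call for ball-milling and a swell of about four hours. Crystallinity is a poor guide to which products behave in this way.

This powder consists of fine, separate particles. There are no dense agglomerates for the acid to penetrate, and the ordinary one-hour procedure is appropriate.

1. Weigh three portions of dry powder, each about 5 mg, recording the exact masses.
2. Add 50 µL of 72% (w/w) sulfuric acid to each and mix until no dry powder remains.
3. Let the tubes stand for one hour at room temperature. This stage swells and disperses the cellulose.
4. Cautiously dilute with 1.45 mL of water and autoclave for one hour at 121 °C to release the monosaccharides. Autoclave sugar standards in the same load to measure losses during heating.
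5. Centrifuge, inspect the bottom of each tube and chromatograph the supernatant.

The content of each polymer is given by

P = 100 × C × V × D × A ÷ (m × R).

Here C is the sugar concentration in mg/mL, V is the hydrolysate volume of about 1.50 mL, D is any further dilution factor, m is the dry mass in mg, and R is the fractional recovery of the corresponding standard. The factor A removes the water added during hydrolysis and equals 0.90 for hexoses or 0.88 for pentoses.

As in any such analysis, the percentages are added without rescaling, so that their sum serves as a check on completeness. For a powder of this kind, the analyst can expect no visible residue and a total within a few percent of 100, and can then report the xylan and mannan values as calculated.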